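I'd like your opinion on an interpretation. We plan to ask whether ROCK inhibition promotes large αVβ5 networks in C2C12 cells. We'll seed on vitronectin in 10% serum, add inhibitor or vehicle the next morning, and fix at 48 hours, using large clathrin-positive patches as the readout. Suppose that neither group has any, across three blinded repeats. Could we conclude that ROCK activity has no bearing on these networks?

Your design assumes that the receptor's ligand makes a structure available on your schedule, and that one component reveals its full extent. If either assumption fails, two groups can look equally empty whatever the treatment does to the structure, and repeating the experiment only repeats the blank.

On vitronectin, large networks take about ten days, so your controls are expected to have none. The inhibitor might alter networks considerably without bringing them forward to day two. Also, only around a fifth of network area carries clathrin, on limited evidence, so even a real induction could escape your stain. You could say only that the drug produced no large clathrin patches under these conditions.

Run the comparison on fibrillar collagen I, where networks arise in one to three days. Why they do is unresolved, and the timing is approximate, so verify it in vehicle-treated cells at 24, 48 and 72 hours. Bring eight volumes of chilled 3–4 mg/mL collagen to pH 7.4 with one volume each of 10× DMEM and 10× reconstitution buffer, and gel a thin coat for 30 minutes at 37 °C. Then test the inhibitor's effect on the interconnected area containing αV and stonin1, treating clathrin plaques as a second, distinct outcome.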